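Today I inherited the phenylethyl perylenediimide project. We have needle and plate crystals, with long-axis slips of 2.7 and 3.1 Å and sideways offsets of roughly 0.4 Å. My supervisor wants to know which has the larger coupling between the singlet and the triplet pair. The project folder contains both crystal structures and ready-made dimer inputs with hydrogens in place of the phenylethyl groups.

Those slips could put chain hydrogens over the neighbouring core, so I need to see the intact dimers first. Losing such contacts can shift a coupling up to twofold and reverse my ranking, however good the excitation energies look. Methyl would lose them too. Wherever I find contacts, I will rebuild with at least ethyl, oriented as in the crystal. Evidence that ethyl suffices is slim, so I will check both forms against full phenylethyl at one affordable level, extend the caps if needed, and believe only a gap well beyond the remaining error.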